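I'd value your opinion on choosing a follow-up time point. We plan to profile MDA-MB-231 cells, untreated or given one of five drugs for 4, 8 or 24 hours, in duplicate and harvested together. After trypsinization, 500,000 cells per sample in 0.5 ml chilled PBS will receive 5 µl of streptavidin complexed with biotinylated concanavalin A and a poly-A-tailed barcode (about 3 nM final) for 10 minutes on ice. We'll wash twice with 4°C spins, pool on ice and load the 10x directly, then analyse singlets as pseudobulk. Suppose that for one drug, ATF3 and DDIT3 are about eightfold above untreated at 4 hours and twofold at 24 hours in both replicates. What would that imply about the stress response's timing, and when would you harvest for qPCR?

Concanavalin A sticks the barcode to surface glycoproteins, so the tag tells you which sample a cell came from, while its mRNA reports the state it was in at harvest. The lectin can cross-link receptors and trigger signalling, and ATF3 and DDIT3 are stress genes, so I do wonder whether labelling could contribute. But that would need appreciable new transcription, and lectin responses typically involve micrograms per millilitre or more on warm cells for much longer. You have about 3 nM, roughly 0.3 µg/ml of lectin, for 10 minutes on ice, with everything kept cold until loading. Transcription is practically stalled under those conditions. Besides, the untreated cells and every time point get the same label at the same harvest, so it couldn't plausibly produce an eightfold rise with one drug that depends on treatment duration.

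I'd take the pattern at face value, then. The drug induces an early stress response, consistent with the integrated stress response or ER stress, which is well established by 4 hours and has largely, though not completely, subsided by 24 hours in the cells you recover. Four hours needn't be the exact peak, and your 8-hour samples will show whether expression is still climbing or already falling.

I'd harvest at 4 hours for qPCR, with matched untreated cells, moving to 8 only if those samples turn out clearly higher. Add a 24-hour harvest if you also want to confirm the decline.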